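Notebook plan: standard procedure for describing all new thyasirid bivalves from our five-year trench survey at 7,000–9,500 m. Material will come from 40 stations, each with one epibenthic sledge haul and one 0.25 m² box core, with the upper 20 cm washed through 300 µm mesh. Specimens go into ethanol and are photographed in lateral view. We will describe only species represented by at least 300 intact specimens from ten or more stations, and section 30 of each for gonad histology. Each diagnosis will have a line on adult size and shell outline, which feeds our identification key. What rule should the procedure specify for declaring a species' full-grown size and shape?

Three hundred specimens from ten stations sounds sufficient to fix an upper size, but that depends on which animals can reach the jar. Thyasirids burrow, and larger individuals can generally live deeper. The sledge skims a wide area of surface sediment, so it could supply the entire quota from small animals. The box cores reach further but total only 10 m², and everything below 20 cm goes uncounted. Sparse, deeply buried adults could escape both gears at every station, leaving a convincing but false ceiling in the size distribution.

Later losses matter less. The 300 µm mesh passes only the smallest juveniles, which cannot affect the maximum. Ethanol shrinks tissue without materially changing shell outline, and lateral photographs record that outline adequately. Requiring intact shells could exclude some large fragile individuals, although their fragments would at least be visible on the sieve.

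Histology appears to rescue the plan, but ripe gonads establish only that reproduction has begun. Bivalves commonly keep growing long afterwards, and their proportions and posterior folds can change as they do. Thirty sections could thus confirm maturity in a sample lacking the final form. Many deep-sea thyasirids really are minute, yet neither an upper percentile nor a size plateau would distinguish those from larger species sampled young. The key could then misidentify a large adult as another species.

Specify that full-grown size and shape are never declared from these samples alone. Each diagnosis should give the largest observed length, smallest histologically mature length and outline at stated lengths, and the key should not exclude specimens for being larger. Sieve each core to its full depth. Missing large burrowers is an unproven risk for any given species, but I am confident that abundance and maturity cannot establish final size.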